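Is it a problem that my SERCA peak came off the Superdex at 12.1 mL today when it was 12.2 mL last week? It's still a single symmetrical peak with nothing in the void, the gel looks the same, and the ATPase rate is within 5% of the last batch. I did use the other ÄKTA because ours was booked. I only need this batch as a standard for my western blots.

No, that's fine. A 0.1 mL shift is well within what you'd expect from switching ÄKTAs, since their tubing volumes differ, and your peak shape, gel and activity all say the protein is unchanged. Go ahead and use it as your standard. Freeze it in single-use aliquots, and warm it in sample buffer at 37 °C for 15 to 30 minutes before loading, because boiling tends to aggregate SERCA.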